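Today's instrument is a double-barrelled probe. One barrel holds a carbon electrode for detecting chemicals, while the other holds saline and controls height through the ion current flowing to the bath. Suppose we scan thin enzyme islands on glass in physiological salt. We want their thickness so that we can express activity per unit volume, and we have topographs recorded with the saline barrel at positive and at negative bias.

You may be tempted to take the mean of those topographs. Consider what the probe follows, though. Apparent height equals thickness, plus the gap above the enzyme, minus the gap above the glass. Surface charge alters the ion current, and therefore each gap, even in this much salt.

Picture gap plotted against charge as a lopsided hill with its summit near zero. Reversing the bias roughly mirrors the hill. Average a hill with its mirror image and you still have a hill! The more strongly charged surface still looks too low, potentially by several nanometres.

Subtracting is useful, however. Thickness drops out, leaving a signal nearly proportional to charge contrast.

For thickness, find a step with identically charged surfaces above and below, or use atomic force microscopy at about 100 pN. Failing that, simulate the gaps for your probe, get the glass charge from approach curves at both biases, and get the enzyme charge from the difference image. Then subtract the enzyme gap from the apparent height and add the glass gap. Support for this comes from lipids under ordinary pipettes, so check a double-barrelled result against force microscopy.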